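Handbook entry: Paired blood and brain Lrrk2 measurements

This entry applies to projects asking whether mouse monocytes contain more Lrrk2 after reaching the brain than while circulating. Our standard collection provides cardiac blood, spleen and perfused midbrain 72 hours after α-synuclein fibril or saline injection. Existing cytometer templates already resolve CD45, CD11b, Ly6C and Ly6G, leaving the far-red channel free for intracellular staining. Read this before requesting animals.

Native mouse Lrrk2 can give fluorescence indistinguishable from background. Mouse macrophages in culture have only around one-fifth of the human content, a deficit that buying more clones cannot correct.

1. Request JAX 012466 as the experimental animals. Their BAC transgene expresses normal mouse Lrrk2 from its own promoter, bringing macrophages near human abundance.

2. Add knockouts to every session to define background, plus several nontransgenic littermates to test endogenous detection.

3. Titrate Alexa Fluor 647 c41-2 on fixed, permeabilized spleen cells first, because this approach has had little validation. A myeloid shift in transgenics alone places native protein below detection. No shift in any genotype means the staining needs work.

4. Gate brain infiltrates as CD11b-positive, CD45-high and Ly6G-negative. Keep the Ly6C-negative fraction alongside the positive one, since it can stain brightest.

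5. Subtract matching knockout medians from transgenic medians before comparing each mouse's brain and blood, because background depends on tissue and population.

6. Label results as overexpression, since extra Lrrk2 may affect the cells. Use immunoblots of sorted cells when native levels matter.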